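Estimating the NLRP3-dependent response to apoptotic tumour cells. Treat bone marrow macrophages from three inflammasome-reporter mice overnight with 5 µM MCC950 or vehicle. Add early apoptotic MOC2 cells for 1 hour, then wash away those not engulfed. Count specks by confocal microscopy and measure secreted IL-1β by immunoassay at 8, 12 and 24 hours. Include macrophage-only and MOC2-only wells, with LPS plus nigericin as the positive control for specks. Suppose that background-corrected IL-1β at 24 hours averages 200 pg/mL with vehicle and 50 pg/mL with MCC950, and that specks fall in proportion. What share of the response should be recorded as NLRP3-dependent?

The arithmetic gives me (200 − 50)/200, or 75%, so I want to know whether anything besides NLRP3 inhibition could produce that drop.

Could overnight MCC950 reduce engulfment and simply remove the stimulus? To explain the result, it would have to cut uptake by something like three quarters. MCC950 binds the NACHT domain of NLRP3, while corpse uptake runs through phosphatidylserine receptors, Rac and actin, which it is not known to inhibit at this dose. Five micromolar is also an ordinary, well-tolerated concentration for these macrophages, and the solvent is matched. A defect that large seems unlikely.

Then there is the wash, which removes free drug along with uneaten cells. MCC950 binds noncovalently, so inhibition could fade if the replacement medium lacks it. The starting dose is several hundred times its cellular half-inhibitory concentration, and a fourfold suppression at 24 hours would show that substantial inhibition held over the period that mattered. Any fading would make me underestimate the NLRP3 share and could not create the effect. I would keep the drug in the medium throughout and check that suppression is similar at 8, 12 and 24 hours.

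Finally, could the tumour cells or their debris supply the IL-1β signal, perhaps as precursor detected by the immunoassay? The MOC2-only wells address their direct contribution, and the proportional fall in specks, which are reported only by the macrophages, independently ties the change to inflammasome assembly.

I would record about 75% of the background-corrected 24-hour response as NLRP3-dependent, defined by sensitivity to MCC950 and supported by the speck counts. I would describe the remaining 50 pg/mL as residual signal without assigning it to another sensor, since it may include incomplete inhibition.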